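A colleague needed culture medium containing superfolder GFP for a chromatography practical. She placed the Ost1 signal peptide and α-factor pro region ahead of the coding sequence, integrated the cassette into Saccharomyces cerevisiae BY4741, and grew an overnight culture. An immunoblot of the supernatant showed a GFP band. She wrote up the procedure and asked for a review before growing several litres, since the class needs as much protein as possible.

The band shows that secretion occurs, but it cannot show how much product was lost along the way. Before scaling up, she should make a shorter construct with Ost1 attached directly to mature GFP. The signal peptidase junction must remain cleavable, while the pro region, Kex2 site and spacer should go.

Her two elements look complementary, but their benefits overlap. The pro region aids this GFP chiefly by rescuing posttranslational import into the endoplasmic reticulum (ER), and Ost1 already imports it during translation. Quicker ER export brings no extra product, and in her strain the hybrid is more exposed to Vps10, which routes GFP from the Golgi to the vacuole. She may be collecting only about a third of what the direct fusion would give. That is an indirect estimate, and other groups' experience is mixed, so she should test it as follows.

1. Immunoblot both cells and medium from single-copy integrants of the two designs. Use the production expression level, because the pro region might help when the ER is overwhelmed.
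2. Confirm cleavage by size or mass spectrometry. Direct fusions are usually cleaner.
3. Examine live cells before making further additions. Cytosolic GFP points to failed import, whereas vacuolar GFP, verified with FM 4-64, points to diversion. ER signal is compatible with good secretion and is no reason by itself to keep the pro region.
4. If vacuoles fluoresce and the course permits a modified host, remove domain 1 of Vps10. This largely spares hydrolase sorting, which she should confirm by checking that carboxypeptidase Y remains intracellular.
5. Convert any resulting F-fold increase into the fraction formerly lost, 1 − 1/F, provided synthesis is constant.

Her original leader would be a sound choice in Pichia pastoris, where vacuolar loss of this GFP is negligible. If the practical adopts another protein, even another fluorescent one, she should rank Ost1 alone, the hybrid and the complete α-factor leader by yield and processing.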